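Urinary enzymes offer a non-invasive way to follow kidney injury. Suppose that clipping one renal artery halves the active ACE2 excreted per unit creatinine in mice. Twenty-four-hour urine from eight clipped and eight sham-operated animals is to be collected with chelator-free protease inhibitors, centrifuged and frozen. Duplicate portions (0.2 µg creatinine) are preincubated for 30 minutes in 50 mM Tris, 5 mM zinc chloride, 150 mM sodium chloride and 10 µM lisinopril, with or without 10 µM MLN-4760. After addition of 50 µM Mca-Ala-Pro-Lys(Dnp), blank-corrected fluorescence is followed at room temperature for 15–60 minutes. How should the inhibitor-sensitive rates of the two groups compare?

Mca-Ala-Pro-Lys(Dnp) can be cleaved by other peptidases, but these distort the subtracted rate only if MLN-4760 also inhibits them. The inhibitor is highly selective for ACE2, lisinopril blocks ACE, and prolyl peptidase activity should remain in both wells and subtract out. An off-target contribution large enough to hide a twofold change is unlikely.

Clipping could also change urine concentration and albumin content, so equal creatinine does not guarantee equal matrix. However, 0.2 µg of creatinine represents roughly 0.5–1 µL of mouse urine, diluted about a hundredfold in a typical well. Differences in pH, quenching or inhibitor binding should therefore be slight.

The zinc concentration is high and may depress absolute activity. That would fail to cancel only if the samples left different amounts of zinc free, and so little urine cannot appreciably alter a 5 mM supply. Both groups should experience the same proportional effect.

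With slopes taken from the linear part of the curves, the inhibitor-sensitive rate should be proportional to active ACE2 per unit creatinine. The clipped group should therefore show about half the rate of the sham group.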